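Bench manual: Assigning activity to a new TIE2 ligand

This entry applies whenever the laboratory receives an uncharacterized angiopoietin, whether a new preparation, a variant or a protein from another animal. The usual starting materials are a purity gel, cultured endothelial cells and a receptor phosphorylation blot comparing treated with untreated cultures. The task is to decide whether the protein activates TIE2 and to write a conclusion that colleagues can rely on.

1. Accept a strong, reproducible blot response, but follow a flat one with imaging. Weak or poorly oligomerized ligands may activate so little junctional receptor that whole-cell extraction dilutes the change toward baseline.
2. Stimulate confluent coverslips for one hour, starting the titration at a few hundred ng/mL. Sparse cultures lack the necessary junctions.
3. Include vehicle, angiopoietin-1 and angiopoietin-2, which respectively show rest, activation and largely inactive recruitment.
4. Fix, label nuclei, total TIE2 and phospho-Tyr992 TIE2, and photograph at constant, unsaturated settings to permit comparison.
5. Trace several hundred random cell borders per treatment without seeing the phospho image, which prevents selection bias.
6. **Base the decision on background-corrected phospho-TIE2 divided by total TIE2 in those borders.** Receptor gathering alone can brighten a junction.
7. Assign activity if this ratio reliably exceeds vehicle over at least three independent experiments. Assigning inactivity requires negative images as well, with successful controls.
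8. Confirm specificity by knockdown and document cells, lot and dose, because the evidence covers only a few ligands in TIE2-overexpressing umbilical vein cells.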